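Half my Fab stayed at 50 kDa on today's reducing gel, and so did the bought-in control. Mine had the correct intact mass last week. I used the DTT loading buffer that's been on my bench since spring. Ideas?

Your DTT has almost certainly oxidised. It doesn't last months in solution at room temperature, and the control behaving identically points to the buffer. The 50 kDa band is Fab with its interchain disulfide still intact.

Rerun both with fresh DTT at 50 to 100 mM final, heating for five minutes at 95 °C, or ten at 70 °C for LDS buffer. Include an old-buffer sample a few lanes away for comparison. Fresh DTT should bring everything to about 25 kDa, possibly as a doublet.

If some 50 kDa remains, check the heat block and load promptly to limit reoxidation, or try 5% beta-mercaptoethanol. For next time, freeze single-use aliquots of 1 M DTT at minus 20 °C and add it just before heating.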